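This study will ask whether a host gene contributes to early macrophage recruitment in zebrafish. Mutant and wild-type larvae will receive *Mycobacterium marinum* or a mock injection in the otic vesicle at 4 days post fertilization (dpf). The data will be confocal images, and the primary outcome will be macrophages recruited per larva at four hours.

We will choose the counting boundary only after imaging the ear and neighbouring tissue in infected and mock-injected wild types. At 4 dpf, macrophages accumulate around the vesicle, and its outline excludes them. Limited qualitative imaging indicates that they enter less readily than at 3 dpf.

If many recruits lie outside, we will define a band covering where infected larvae exceed mocks, and lock it before comparing genotypes. Interior and band counts will be recorded separately and summed. Each genotype will be compared with its own mocks to allow for resident and wound-attracted cells.

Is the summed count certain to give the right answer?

No, it has not been validated. We will repeat the analysis with narrower and wider bands to see whether the conclusion holds.

Any specificity claim will require total macrophage counts, an unrelated attractant and tail amputation in uninfected larvae, and will cover only those stimuli. If the ear result depends on band width, we will repeat at 3 dpf and use the four-hour interior count, which works at that age.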